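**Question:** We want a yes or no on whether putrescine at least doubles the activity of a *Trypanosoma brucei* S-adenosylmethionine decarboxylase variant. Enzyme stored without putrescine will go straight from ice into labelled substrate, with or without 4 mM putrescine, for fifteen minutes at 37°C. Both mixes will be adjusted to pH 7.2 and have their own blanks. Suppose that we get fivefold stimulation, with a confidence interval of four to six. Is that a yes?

**Best answer:** Many would ask whether the amine just shifts the pH, but you are matching that between mixes.

A subtler issue is that treatment and measurement begin together, so anything that builds gradually is caught half finished. Putrescine activation of this enzyme appears to be gradual even at millimolar levels. People who need its full size therefore preincubate both arms for two hours at 37°C, which reportedly spares basal activity, before adding substrate.

To mislead you, though, the lag would have to drag a real response below your threshold. It can only shrink the apparent stimulation, and your whole interval would lie above two regardless. Waiting might raise the number, but the answer would still be yes. Run the assay as written, and report that putrescine at least doubles this variant's activity.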